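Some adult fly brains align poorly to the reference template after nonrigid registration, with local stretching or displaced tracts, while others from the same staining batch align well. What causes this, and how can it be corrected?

The likeliest cause is a poor initial affine alignment, which the nonrigid step then compensates for by stretching tissue. Overlay the affine-only result on the template and inspect the raw reference channel to separate these possibilities.

1. If the brain is intact but the affine is off, suspect mounting tilt, reversed slice order or wrong voxel size. Correct these, or initialise with landmarks, and rerun.
2. If the raw brain is torn, flattened or has bent optic lobes, mask the damage or register the central brain separately. Use spacers of about 0.2 mm next time.
3. If errors lie deep or near the stack edges, look for fading signal or clipped tissue. Normalise intensity, mask debris and reimage with depth compensation and generous margins.
4. If the affine and raw data both look good, the warp is too flexible. Use a coarser final grid or stronger regularisation, and a template matching your stain and sex.

Drive the registration with the neuropil channel alone, then apply that transform to the others. Check the mushroom body peduncles, fan-shaped body and antennal lobes, and view the Jacobian determinant map, where extreme values flag distortion and negative ones mean folding.

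Valuable failures can often be rescued with manual landmarks in Fiji's BigWarp. Exclude brains damaged in your region of interest, using criteria applied blind to genotype.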